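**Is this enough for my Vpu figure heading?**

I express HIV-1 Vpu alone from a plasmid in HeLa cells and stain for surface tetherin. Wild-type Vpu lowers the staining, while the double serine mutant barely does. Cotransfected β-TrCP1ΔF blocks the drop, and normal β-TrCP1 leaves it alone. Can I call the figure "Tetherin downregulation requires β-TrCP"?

**Best answer:** For now, write "requires an intact motif." Your mutation removes the docking site and ΔF sits on it, so both could displace other binders. Normal β-TrCP1 may simply occupy it less.

Knock out β-TrCP1 and β-TrCP2 together, then compare Vpu with its mutant, each relative to empty vector in the same cells. Your heading holds if Vpu drops to mutant-level activity and recovers when you put β-TrCP back. Don't rely on siRNA, because activity that survives it may still need the ligase. Reports on Vpu conflict, so test your own HeLa stock.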